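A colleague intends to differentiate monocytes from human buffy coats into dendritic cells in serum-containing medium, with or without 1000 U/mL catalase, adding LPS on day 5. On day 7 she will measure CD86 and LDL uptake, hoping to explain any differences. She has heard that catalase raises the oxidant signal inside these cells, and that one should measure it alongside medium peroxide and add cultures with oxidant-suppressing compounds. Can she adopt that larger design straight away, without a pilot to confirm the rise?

Yes. Under her conditions, catalase cuts medium H₂O₂ by roughly a third and lifts the intracellular oxidant signal by roughly 60%. Those internal oxidants contribute to the very traits she is studying. MitoQ and diphenyleneiodonium (DPI) both raise the low CD86, and MitoQ brings down the high LDL uptake. Greater oxidant production is the likeliest source of the extra signal, though that could reflect either compensation for lost peroxide or a macrophage-like shift caused by the enzyme or an impurity.

She should divide each donor's catalase and control cultures among vehicle, 20 nM MitoQ and 10 µM DPI. At harvest she needs Amplex on the supernatant, plus CellROX, viability and phenotype on the cells. A compound that lowers CellROX and opposes catalase's effect in living cells implicates intracellular oxidants, although DPI cannot reveal where they originate. Inactivated catalase, an endotoxin test and a culture with 250 U/mL glutathione peroxidase will address specificity.

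A pilot would make sense for a different dose, scavenger or cell type, or a short exposure. For this protocol, she should run the full design with her first donor.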